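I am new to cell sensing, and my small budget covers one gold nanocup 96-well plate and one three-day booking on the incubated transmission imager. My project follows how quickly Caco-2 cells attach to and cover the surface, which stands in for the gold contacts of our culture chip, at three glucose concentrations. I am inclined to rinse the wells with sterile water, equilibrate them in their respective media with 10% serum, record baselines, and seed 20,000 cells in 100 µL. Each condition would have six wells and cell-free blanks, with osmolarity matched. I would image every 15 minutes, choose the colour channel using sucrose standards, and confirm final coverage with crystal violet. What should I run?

With one plate and one booking, I need the conditions to hold for all three days. My 20,000 cells on about 0.32 cm² give roughly 60,000 per cm², which should cover perhaps a third to a half of the surface once spread and leave room for growth. The sensor sees only the nearest hundred or so nanometres, so it reports close contact as well as area, and crystal violet will help me interpret the endpoint.

The optical worries look manageable. An extra 20 mM glucose changes the refractive index by about 0.0005, whereas cells differ from medium by a few hundredths, and matched baselines and blanks remove that offset anyway. Serum protein will coat the gold, but mostly during equilibration, and my chip contacts would acquire the same film. Adding collagen would make the surface less representative. Fifteen-minute images are frequent enough for attachment that takes hours.

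The glucose supply is much tighter. If my lowest condition is 5.5 mM, 100 µL contains 0.55 µmol. Assuming 0.2 pmol per cell per hour and an average of 40,000 cells, three days would consume about 0.6 µmol. My uptake figure could be off severalfold, but demand and supply are uncomfortably close. Early attachment should be unaffected, while later coverage could slow because that group has run out of glucose. Cell-free blanks would not reveal this, and crystal violet would simply confirm the misleading difference.

I will run the planned layout with the same 20,000 cells in 200 µL, taking baselines at that volume, and gently replace the medium at 24 and 48 hours in every well, including blanks. Using warmed, gas-equilibrated medium and marking those times will let me discount the brief disturbances. That should keep daily glucose loss to roughly a quarter in the lowest group, while leaving the first day's attachment curve uninterrupted.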